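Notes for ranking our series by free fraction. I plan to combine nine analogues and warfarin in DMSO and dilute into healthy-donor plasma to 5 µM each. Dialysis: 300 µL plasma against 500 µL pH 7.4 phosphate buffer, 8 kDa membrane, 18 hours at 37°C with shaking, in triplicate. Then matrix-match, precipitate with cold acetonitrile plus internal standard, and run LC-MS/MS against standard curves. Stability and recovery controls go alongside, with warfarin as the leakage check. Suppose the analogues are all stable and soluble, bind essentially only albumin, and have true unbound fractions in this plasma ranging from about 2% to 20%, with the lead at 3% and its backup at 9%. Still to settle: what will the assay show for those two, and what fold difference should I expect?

Expect about 3% unbound for the lead and about 9% for the backup, a roughly threefold difference with the backup the freer compound.

The main question with pooling is whether the compounds compete for albumin enough to raise one another's free fractions. Ten compounds at 5 µM total 50 µM, against roughly 600 µM albumin in healthy plasma. Even if all ten bound at the same site, they would occupy only about 8% of it. That would move the lead to roughly 3.3% and the backup to roughly 9.7%, a shift comparable to ordinary assay scatter that leaves the ratio essentially unchanged. Competition would matter if the total approached the albumin concentration, or if binding depended on a much scarcer protein such as alpha-1-acid glycoprotein. Neither applies here.

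The unequal chamber volumes do not bias the result. Drug entering the buffer lowers the total in the plasma chamber, but binding is nearly linear in this range, so the equilibrium concentration ratio still gives the free fraction. Eighteen hours with shaking should be ample for stable, soluble small molecules to equilibrate, and the 8 kDa membrane retains albumin.

Calculate the unbound fraction as the buffer concentration divided by the plasma concentration, both measured at the end of dialysis and corrected for matrix-matching dilutions. As a rough guide, the buffer side will contain 0.15 µM lead and 0.4 µM backup, against 4.8 and 4.3 µM on the plasma side. Those levels are normally easy to quantify by LC-MS/MS. Warfarin should read around 1% unbound, consistent with an intact membrane.

Triplicates should separate the lead and backup clearly and give a usable ranking across the 2% to 20% range, with analogues within roughly 20% of each other's values treated as ties. Run the pooled assay as planned.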